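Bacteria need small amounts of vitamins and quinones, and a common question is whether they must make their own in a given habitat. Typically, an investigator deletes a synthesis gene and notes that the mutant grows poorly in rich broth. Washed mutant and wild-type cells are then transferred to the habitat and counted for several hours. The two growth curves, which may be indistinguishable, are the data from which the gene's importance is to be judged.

Deplete the inoculum before trusting normal growth. Grow the mutant in defined medium across a range of cofactor concentrations, and select one that lowers the final yield but leaves cells viable. Complete omission gives no usable culture if the cofactor is required.

Depletion matters because cofactors are recycled and remain in washed cells. A cell containing an amount Q, in a habitat requiring at least Qmin, can double about log2(Q/Qmin) times without making more. An eightfold surplus thus lasts three generations, which may be the entire assay. Since Qmin varies between environments, sickness in broth does not show that the surplus is gone.

Prepare both strains with limiting and with plentiful cofactor in the same medium. Assay each with and without a separately titrated supplement, and follow as many generations as practical. Failure of the depleted mutant alone, reversed by supplementation, points to a concealed need for synthesis. Continued growth at the wild-type rate shows that the deleted step is dispensable there. Direct support is limited to one organism and cofactor, so elsewhere regard carryover as a possibility to exclude.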